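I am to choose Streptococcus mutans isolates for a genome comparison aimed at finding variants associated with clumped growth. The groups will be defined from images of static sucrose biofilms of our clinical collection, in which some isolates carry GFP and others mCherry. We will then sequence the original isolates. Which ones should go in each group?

Ordinarily I'd sort by the fluorescent images, but that could send us hunting for variants behind a trait the original isolate lacks. The same isolate can be a lawn with a GFP construct and clumped with an mCherry construct. So I'll first image each labeled stock beside its unlabeled parent by brightfield, in three independent cultures, confirming that it still fluoresces. For a mismatch I'll try the other reporter, which needs the same check since it may fail too. I'll assign sequencing groups only from strains that match their parents.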